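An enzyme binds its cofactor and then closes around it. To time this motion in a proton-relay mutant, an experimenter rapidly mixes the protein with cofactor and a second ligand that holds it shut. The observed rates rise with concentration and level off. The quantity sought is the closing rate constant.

The signal arises from closure, trap binding and subsequent chemistry, in that order. Neglecting reversals, their mean times add:

τ ≈ 1/k_close + 1/(k_on[trap]) + 1/k_chem.

Saturation removes only the middle term, leaving

1/k_lim ≈ 1/k_close + 1/k_chem.

A broken relay can make the last term dominate. However, k_chem depends on the trap's identity, whereas k_close cannot. Therefore, record protein fluorescence with traps that differ in their need to deprotonate, and globally fit the fastest one's curves, restoring the reverse steps. Reject models requiring different closure constants for different traps. The estimate remains model-dependent, because some chemical delay may persist.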